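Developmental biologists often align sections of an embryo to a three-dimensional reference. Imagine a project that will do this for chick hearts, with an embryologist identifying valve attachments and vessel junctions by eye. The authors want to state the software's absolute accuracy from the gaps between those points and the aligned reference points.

A gap appears whenever the software, the embryologist or both miss the true location. This target registration error (TRE) is therefore a combined error in any organ, and with sufficiently good alignment it mainly reflects the person. Someone who always marks a junction too high will also look perfectly consistent on retesting.

In mouse hindbrain sections simulated from an atlas, human error can exceed that of accurate software severalfold. Whether chick hearts show such a gap has to be checked.

To do so, slice the reference obliquely at the experimental spacing. Introduce small rotations and shifts, warps from real alignments and altered contrast, keeping every transform. The embryologist, blind to these, marks 20 well-spread landmarks, and the software registers the same stack. Score each against the true mapping and report both beside TRE. The software's result probably overstates its performance on tissue.

Finally, have the same person mark those landmarks in real hearts. If real TRE resembles their simulated error, conclude that marking probably limits the measurement, and try better landmarks or fiducials.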